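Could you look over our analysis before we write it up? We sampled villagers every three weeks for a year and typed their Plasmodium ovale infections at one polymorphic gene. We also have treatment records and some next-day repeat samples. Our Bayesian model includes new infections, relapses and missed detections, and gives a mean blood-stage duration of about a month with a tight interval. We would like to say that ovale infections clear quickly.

Treat that month as a probable lower bound, because the true mean may be much longer. When relapses can carry the earlier allele, one long infection resembles several brief ones, and models like yours tend to prefer the brief ones. That shortens both duration and time to relapse, even when the interval is tight. The evidence comes from one family of vivax models, so test it for ovale as follows.

1. Base your detectability prior on the next-day samples, and account for treatment and prophylaxis.
2. Simulate your visit schedule with true means of one, two, four and six months, varying the duration distribution's shape, detectability and relapse rate.
3. Refit with unchanged priors and plot estimated against true duration. Every true value that yields about a month remains plausible.
4. Count consecutive positives and refit without relapses. Mostly isolated positives and a similarly short estimate support brief infections, although missed detections also break up runs.
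5. Drop alternate visits to see how much sampling frequency matters.

Unless the simulations recover long durations, withhold the claim of quick clearance and warn that relapse frequency is probably overstated.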